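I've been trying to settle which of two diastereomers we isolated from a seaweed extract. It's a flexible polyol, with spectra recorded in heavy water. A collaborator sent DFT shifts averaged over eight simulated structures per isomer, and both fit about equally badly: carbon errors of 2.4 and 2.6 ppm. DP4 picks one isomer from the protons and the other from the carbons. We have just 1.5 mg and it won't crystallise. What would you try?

I'd measure couplings, since eight structures undersample a flexible polyol and neither DP4 result is trustworthy yet.

1. Use J-based configuration analysis, combining proton couplings, HSQC-HECADE or HSQMBC, and ROESY. Your 1.5 mg should suffice with a cryoprobe and Shigemi tube.
2. Rerecord in deuterated methanol or DMSO, check assignments, and compare with Kishi's polyol databases.
3. Request a full conformer search, keeping everything within about 3 kcal/mol after DFT reranking in continuum solvent. Apply DP4+ to Boltzmann-averaged shifts at a calibrated level, checking that internally hydrogen-bonded conformers don't dominate artificially.
4. If it's still ambiguous and you have a suitable 1,3-diol, convert 0.3 mg to the acetonide. Syn gives methyl carbons near 19 and 30 ppm, while anti gives both near 25, readable by HSQC.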